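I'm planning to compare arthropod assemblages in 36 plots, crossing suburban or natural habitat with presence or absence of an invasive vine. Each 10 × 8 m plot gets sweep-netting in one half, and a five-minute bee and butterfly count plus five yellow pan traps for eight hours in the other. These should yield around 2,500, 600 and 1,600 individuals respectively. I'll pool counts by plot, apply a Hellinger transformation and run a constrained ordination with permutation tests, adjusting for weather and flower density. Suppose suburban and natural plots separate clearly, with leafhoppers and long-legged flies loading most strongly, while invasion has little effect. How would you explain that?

Hellinger ordination compares square-rooted relative abundances, so the strongest loadings usually belong to common taxa whose share changes between plots. Sweeping will supply about 53% of your individuals, pans 34% and visual counts 13%. Nets readily collect leafhoppers, and yellow pans attract long-legged flies, so both groups are well placed to lead an axis.

Could pooling those methods create the separation itself? It does weight the result towards easily caught insects, but every plot receives the same methods and effort. Being easy to catch everywhere would not make a group distinguish suburban from natural plots.

I would read this as a real habitat difference in the assemblage you sample. Leafhoppers track host plants, including lawn grasses and weeds, while long-legged flies respond to moisture and shade, all of which gardening and development alter. Those are plausible mechanisms, and the signs of the loadings will tell you which habitat each group favours. Once weather and flower density are accounted for, habitat structures these common arthropods more strongly than the vine does.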